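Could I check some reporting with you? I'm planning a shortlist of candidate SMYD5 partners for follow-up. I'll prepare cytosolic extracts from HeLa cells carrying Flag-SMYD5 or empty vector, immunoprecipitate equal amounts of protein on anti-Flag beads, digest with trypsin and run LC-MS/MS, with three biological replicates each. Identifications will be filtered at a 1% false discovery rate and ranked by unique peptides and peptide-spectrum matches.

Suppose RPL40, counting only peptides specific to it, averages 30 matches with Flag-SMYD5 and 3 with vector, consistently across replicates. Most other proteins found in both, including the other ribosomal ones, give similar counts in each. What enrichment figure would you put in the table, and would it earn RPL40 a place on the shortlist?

The first thing I'd weigh is that ribosomal proteins are abundant and stick readily to beads, so RPL40 could turn up without binding SMYD5. To explain your result, though, that background would have to be ten times higher in the Flag samples in every replicate. The other ribosomal proteins are level, which argues against both dirtier pull-downs and recovery of more whole ribosomes. Ordinary stickiness accounts for the 3 control matches, but hardly for the extra 27.

RPL40 is also made as a ubiquitin fusion, so ubiquitin peptides from other proteins could inflate its count. You have removed that problem by counting only specific peptides. The remaining limitation is precision, since spectral counts are semiquantitative and the denominator is small. A control mean of 2 or 4 would give 15-fold or 7.5-fold, and neither changes the decision.

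I'd enter "about 10-fold by spectral counts (mean 30 versus 3, n = 3)", with the individual counts alongside, and yes, I'd shortlist it. Because RPL40 is tiny and yields few distinct peptides, don't let the unique-peptide ranking bury it. Describe it as a candidate SMYD5-associated protein, leaving direct binding for the follow-up.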